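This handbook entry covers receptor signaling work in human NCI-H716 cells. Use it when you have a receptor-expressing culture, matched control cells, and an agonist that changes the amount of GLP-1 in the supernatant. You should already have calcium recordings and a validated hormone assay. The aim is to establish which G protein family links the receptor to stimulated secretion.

1. Choose a stimulus that the Gq inhibitor leaves alone. This matters most. In mouse GLUTag cells, YM-254890 (YM) depresses secretion evoked by forskolin/IBMX, even at 100 nM, which can imitate blockade of a stimulatory receptor or conceal rescue from an inhibitory one. Secretion evoked by 300 nM phorbol 12-myristate 13-acetate (PMA) is unaffected, so begin there. Because this evidence is limited to GLUTag and YM, test PMA, 50 mM KCl, and forskolin/IBMX (10 µM each) in our cells, with and without inhibitor.

2. Set the YM dose using agonist-evoked calcium. Pretreat for 15–30 minutes, titrate from around 100 nM, and adopt the lowest concentration giving almost complete block. Calcium responses to 15 mM KCl should persist, showing that the cells remain responsive.

3. Plate the complete design. Both cultures need basal, stimulus-only, and stimulus-plus-agonist wells under vehicle and YM. Read the stimulus-only pair first, because a drop there compromises every later comparison.

4. Make sure the receptor's effect is visible. PMA can leave agonist-driven inhibition modest and erase constitutive inhibition. Try KCl if the effect vanishes. If only forskolin/IBMX reveals it, record the conclusion as provisional and arrange a genetic test.

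5. Express the effect as 100 × (stimulus plus agonist / stimulus only − 1), using each pretreatment's own denominator. Reproducible shrinkage under YM supports a role for Gq, while no change despite verified blockade argues against one. Review raw concentrations too, since ratios cannot rescue a badly depressed stimulus response.

6. Run a Gi/o arm with 100 ng/mL pertussis toxin overnight. Use inhibition by 1 µM somatostatin as the positive control that the treatment should relieve. The toxin spares forskolin/IBMX responses in GLUTag, so that stimulus is reasonable here once checked in our line. Always assay the hormone itself, because calcium and cAMP can rise while release falls.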